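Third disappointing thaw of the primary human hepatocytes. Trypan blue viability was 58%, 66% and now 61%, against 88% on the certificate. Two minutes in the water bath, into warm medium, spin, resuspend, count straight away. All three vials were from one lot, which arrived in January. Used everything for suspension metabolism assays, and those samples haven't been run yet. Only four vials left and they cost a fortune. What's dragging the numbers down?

My best bet is the thaw and recovery procedure, with warming during shipping or storage next. Two minutes can be too long, so pull the vial while a little ice remains, usually at 60 to 90 seconds, and pour it into about 50 mL of warm hepatocyte recovery medium. Use the supplier's medium and spin, commonly 100 g for 10 minutes at room temperature. These media often remove dead cells, so plain medium alone could explain the gap. Resuspend by rocking, and count within a minute or two of adding trypan blue.

Before opening another vial, check the storage history since January. Time at minus 80 °C or a low nitrogen level could have damaged all seven. Send the supplier your counts, ask how the 88% was obtained and request a replacement.

Then thaw one vial exactly their way, carrying it to the bath at liquid nitrogen temperature. Another result near 60% points to storage or the lot. A cleanup through roughly 25 to 30% isotonic Percoll can rescue viability, at some cost in yield.

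Run the positive controls from your existing metabolism samples before that thaw, too. If activity per viable cell is near the certificate values under comparable conditions, those experiments may be usable and spare you a vial.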